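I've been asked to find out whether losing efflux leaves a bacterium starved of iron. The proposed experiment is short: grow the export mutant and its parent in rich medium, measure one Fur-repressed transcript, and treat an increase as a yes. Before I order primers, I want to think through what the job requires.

An efflux mutant paired with a single reporter worries me. RND-deficient *Vibrio cholerae* in rich medium raises *hutA* through CpxR without clearly changing other Fur targets, and my strain might do likewise. Adding iron wouldn't tell me, as it also quiets Cpx in that mutant.

I need several Fur targets, each shown to respond to a chelator. Anything elevated gets measured in parent, mutant and both *cpxR* deletion derivatives. A shared rise sends me after iron limitation, while a lone rise needing *cpxR* gets reported as Cpx-dependent. I'm ordering primers for four targets.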